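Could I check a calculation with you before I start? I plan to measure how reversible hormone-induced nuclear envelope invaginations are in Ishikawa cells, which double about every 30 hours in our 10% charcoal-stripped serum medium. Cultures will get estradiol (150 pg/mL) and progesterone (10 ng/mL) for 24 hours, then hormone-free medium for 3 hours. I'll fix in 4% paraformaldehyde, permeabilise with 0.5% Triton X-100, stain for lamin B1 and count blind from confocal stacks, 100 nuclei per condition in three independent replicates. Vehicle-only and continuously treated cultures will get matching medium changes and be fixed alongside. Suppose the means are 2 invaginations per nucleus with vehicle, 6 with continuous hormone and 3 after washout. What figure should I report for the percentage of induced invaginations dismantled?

The hormones add 4 invaginations per nucleus above vehicle, and washout removes 3. The question is whether anything besides dismantling could produce that fall.

Mitosis rebuilds the envelope, but with a 30-hour doubling time only about 7% of cells divide in 3 hours, making roughly 13% of nuclei new. Even if these had no invaginations, the mean would fall only from 6 to about 5.2, and continuously treated cells divide too. Reaching 3 would require half the nuclei to be new, and neither fresh serum nor hormone withdrawal could plausibly drive that many through mitosis so quickly.

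Paraformaldehyde and Triton can alter nuclear shape, but all groups receive them, along with matching medium changes, so a large effect confined to washout cultures is unlikely. Plastic and cells can retain some steroid, particularly progesterone. That could slow reversal, and warm rinses would limit it, but it would not create a false loss.

The figure to report is (6 − 3)/(6 − 2) × 100, or 75% of the hormone-induced invaginations dismantled within 3 hours. This is a net loss relative to continuous treatment, after subtracting the vehicle baseline.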